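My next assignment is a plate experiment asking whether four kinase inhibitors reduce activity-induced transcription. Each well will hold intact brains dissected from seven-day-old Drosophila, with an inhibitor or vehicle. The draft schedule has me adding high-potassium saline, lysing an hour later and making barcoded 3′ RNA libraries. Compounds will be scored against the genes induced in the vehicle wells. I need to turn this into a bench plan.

The customary one-hour stimulation would give me a poor response to inhibit. After that long in KCl, dissected adult brains show only about twofold increases in hr38 and sr, and stress genes make up most of what is induced. I'd be ranking compounds largely on those genes. An hour is fine for optogenetic or thermogenetic firing, but for potassium I should plan on 90 minutes, when the changes are larger and close to three times as many genes are up.

1. I'll make saline containing, in mM, 108 NaCl, 5 KCl, 2 CaCl2, 8.2 MgCl2, 4 NaHCO3, 1 NaH2PO4, 5 trehalose, 10 sucrose and 5 HEPES, at pH 7.5 and 265 mOsm. The stimulating version gets 28 NaCl and 85 KCl.
2. Before using any inhibitor, I'll run qPCR for hr38 and sr at 0, 60 and 90 minutes in both solutions. Greater induction over saline at 90 confirms my plan, while equally strong induction at 60 lets me keep the hour. If saline raises them just as much, I'll improve my handling. If nothing moves, I'll check the buffer and depolarization.
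3. I'll load 8–10 brains per well, giving every compound and the vehicle replicate wells in both solutions. I'll also lyse fresh brains for a baseline.
4. I'll stagger the additions so that each well gets the same incubation before extraction.
5. I'll calculate KCl over matched saline for every gene, then compare that ratio between inhibitor and vehicle.

I mustn't borrow a pass threshold from living flies stimulated with light or heat. My markers will be weaker than theirs even at the later harvest, and my gene list will be largely different, so the vehicle wells will define a full response. I'm putting lysis on the schedule at 90 minutes, and that is also the time I'll use if I can't fit in the qPCR.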